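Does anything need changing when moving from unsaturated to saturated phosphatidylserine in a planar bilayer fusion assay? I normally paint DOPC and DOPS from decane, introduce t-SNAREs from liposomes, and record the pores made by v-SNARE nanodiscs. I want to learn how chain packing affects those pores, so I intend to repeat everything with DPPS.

You could end up crediting your results to DPPS that never reached the membrane, because it hardly dissolves in decane. Returning to DOPS would lose the packing you are studying.

Instead, suspend the lipids in water, mix in the t-SNARE liposomes, and vacuum-dry a droplet over the aperture for an hour. Fill the cup with buffer, press its top to unplug the hole, fill the other chamber, and reseal with a brush dipped in plain decane. Prepare the DOPS controls identically, and remember that sealing alone does not prove DPPS incorporation.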